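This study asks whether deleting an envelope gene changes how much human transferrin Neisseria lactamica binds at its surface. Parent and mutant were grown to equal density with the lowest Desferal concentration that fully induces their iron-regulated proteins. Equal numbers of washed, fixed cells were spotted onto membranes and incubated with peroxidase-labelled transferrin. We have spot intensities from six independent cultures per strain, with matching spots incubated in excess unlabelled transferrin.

The cells were fixed before they met transferrin, so the signal cannot depend on feeding. In growth assays, mild chelation can let bacteria obtain transferrin's iron without the receptor, and the dose must then be set where a receptor-null strain stops growing. Here, stray iron cannot generate bound label, so the existing Desferal concentration stands. We will subtract each competition spot from its partner, compare the strains with cultures as the replicates, and report the difference in specific binding with a 95% confidence interval.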